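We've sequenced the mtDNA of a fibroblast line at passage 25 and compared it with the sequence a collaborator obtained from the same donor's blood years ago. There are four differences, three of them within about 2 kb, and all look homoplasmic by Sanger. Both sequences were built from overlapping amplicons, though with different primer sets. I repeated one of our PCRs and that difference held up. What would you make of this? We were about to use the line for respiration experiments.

My best bet is that the three clustered differences come from one bad amplicon in either sequence, through a nuclear copy of mtDNA (a NUMT) or a sample mix-up. Repeating a PCR with the same primers would reproduce a NUMT, and it doesn't test your collaborator's sequence. The fourth could well be real, since variants differ between tissues and can drift to homoplasmy in culture.

First, check whether the three fall within one amplicon in either primer scheme, and ask for the original traces to exclude miscalls. Run both sequences through HaploGrep and BLAST both versions of that segment against the human nuclear genome. A better nuclear match suggests a NUMT, while a switch of haplogroup suggests another person's DNA.

Then amplify fresh fibroblast DNA as two overlapping long products of about 9 kb, using new primers, and sequence all four sites. Include an early passage and the blood DNA if available. STR profiling against donor material will settle any remaining doubt about identity.

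If your sequence holds, look up the variants in MITOMAP. Synonymous changes and common polymorphisms are no reason to delay, but for a conserved amino acid, tRNA or rRNA change, use an earlier passage that lacks it. I'd thaw one anyway, because primary fibroblasts at passage 25 may be approaching senescence, which itself alters respiration.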